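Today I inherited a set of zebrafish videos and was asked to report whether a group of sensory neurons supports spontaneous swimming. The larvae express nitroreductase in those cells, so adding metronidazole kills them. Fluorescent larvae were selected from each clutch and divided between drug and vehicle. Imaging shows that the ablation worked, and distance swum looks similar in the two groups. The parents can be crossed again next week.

I notice that every filmed fish carries the transgene. If expression alone compromises these neurons, both groups could swim poorly and still agree. That can happen with miniSOG in worm touch neurons kept dark, although reports conflict, and I cannot assume it applies to fish. I need to measure it.

From the next cross I will keep confirmed noncarrier siblings and give both genotypes drug or vehicle. Worms reveal their defect as undisturbed hermaphrodites on food, so I need suitable conditions here too: settled larvae, steady lighting and temperature, and a known sluggish control.

My first comparison will be swimming in vehicle-treated carriers versus vehicle-treated noncarriers. Then I will subtract the drug's effect in noncarriers from its effect in carriers, with intervals allowing for clutch, plate, and day.

If carriers swim less from the outset, I will report the question as unresolved and request an independent line, since the insertion might be responsible. If all four groups agree closely and the sluggish control stands out, I can report an informative negative.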